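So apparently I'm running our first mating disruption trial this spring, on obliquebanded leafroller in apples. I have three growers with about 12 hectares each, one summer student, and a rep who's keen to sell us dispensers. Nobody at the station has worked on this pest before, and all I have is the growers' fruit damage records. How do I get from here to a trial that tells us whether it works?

I would run a paired trial on each farm, comparing the usual spray programme with and without disruption, and judge it on larvae and fruit injury. Three pairs will reveal only a large effect, so plan on a second season.

This winter, use the damage records to choose two similar, compact blocks of about 4 hectares per farm, ideally 100 metres apart, and assign treatments by coin toss. Avoid smaller plots, because mated females fly in. Agree on identical sprays within pairs, shared records and a rescue threshold. Ask the rep to donate dispensers, but keep the design, scoring and publication rights yourself, and have an extension entomologist review the plan and teach you larval identification.

Around bloom, inspect 300 to 500 clusters per block to confirm the species and starting pressure, since old records often lump caterpillar damage together. Disruption cannot affect these overwintered larvae and works poorly at high densities, so spray both blocks if they are abundant. If you find almost none, change sites.

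Hang dispensers in the upper canopy at the label rate around petal fall, before the first flight, and check that they will last through the second. Borrow the growers' crews for this. Put three delta traps in each block, using lures suited to your region, check them weekly and replace lures on schedule. Catches should fall by over 90%, but empty traps alone do not prove control.

Time summer sampling with your regional degree-day model, starting from sustained catch in the controls. Examine 500 shoots per block for each larval generation and 1,000 fruit at harvest, recording edges and interiors separately, and early and late injury separately. Analyse the three paired differences, since trees are only subsamples. Damage confined to edges suggests immigration, while damage throughout suggests too much pressure or inadequate coverage.

If you can stretch further, recruit two or three more growers. If disruption looks promising, test next year whether it can replace sprays.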